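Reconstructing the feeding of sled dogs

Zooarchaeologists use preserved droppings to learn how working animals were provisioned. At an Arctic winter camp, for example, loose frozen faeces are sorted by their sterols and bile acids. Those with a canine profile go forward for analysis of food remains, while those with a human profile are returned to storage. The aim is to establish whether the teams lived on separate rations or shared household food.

Sorting by lipids alone may discard part of the dogs' record. Ancient faeces with a clearly human profile sometimes contain abundant dog DNA. Eating household food or human excrement might cause this, although neither explanation has been tested. If so, the stored group would hold the very animals that shared most with people.

Test both groups for host DNA, including stored pieces that look entirely human. Take about 0.25 g from each centre, bead beat for 15 minutes and digest overnight with proteinase K at 35°C. Centrifuge in binding buffer at 4°C for 6–24 hours until clear, then purify on silica. Generate 2–4 million shotgun reads and assign unique reads of 24 bases or more by lowest common ancestor, using a broad database.

Compare dog and human counts with those from blanks, surrounding deposits and faeces of known origin. Check for short, terminally damaged fragments, and remember that people sometimes ate dogs. Report dog-rich pieces with human lipids as possibly canine, and show whether including them changes the conclusion about rations.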